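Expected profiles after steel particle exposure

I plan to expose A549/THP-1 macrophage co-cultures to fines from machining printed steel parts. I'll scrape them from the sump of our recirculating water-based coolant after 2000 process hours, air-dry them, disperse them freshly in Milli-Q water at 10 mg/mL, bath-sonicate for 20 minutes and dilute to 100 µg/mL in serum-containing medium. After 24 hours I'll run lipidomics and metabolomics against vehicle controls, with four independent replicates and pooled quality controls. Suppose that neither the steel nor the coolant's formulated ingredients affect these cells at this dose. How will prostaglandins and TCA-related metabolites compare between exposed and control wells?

Let's follow the powder and ask what travels with it. We have ruled out the steel and the formulated coolant, but a water-based sump running for 2000 hours usually also grows Gram-negative bacteria, and settled fines make a good surface for biofilm. Scraping collects that film, and air-drying leaves its endotoxin intact. Milli-Q water removes nothing because we never discard a wash, while sonication disperses the bacterial debris. Serum then supplies LPS-binding protein and soluble CD14, which help deliver endotoxin to TLR4 on our macrophages. The vehicle wells get none of this material.

Would there be enough? THP-1 macrophages respond to roughly 0.1 to 1 ng/mL LPS, which at our dose is only 1 to 10 parts per million of the powder. As a rough estimate, 0.1% bacterial biomass containing a few percent LPS would give us about 3 ng/mL. Unwashed sludge could easily exceed that, and biocide would not remove endotoxin already present.

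We might also wonder whether the particles adsorb lipids during extraction. With only 100 µg/mL of fines, that seems unlikely to mask a severalfold induction.

So we should expect higher prostaglandins in exposed wells, particularly PGE2 in the medium, through COX-2 induction. Itaconate and probably succinate should rise too, with citrate less predictable and the TCA changes diluted by the A549 cells. This would look like steel toxicity while actually reflecting microbial contamination. Before running the omics, we should assay the suspension for endotoxin with spike recovery, and add a particle-free leachate, an LPS control and exposures with the TLR4 inhibitor TAK-242. We should also compare fines collected without coolant or baked at 250°C for at least 30 minutes, remembering that baking can alter the surface oxide and that ordinary autoclaving will not reliably remove endotoxin.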